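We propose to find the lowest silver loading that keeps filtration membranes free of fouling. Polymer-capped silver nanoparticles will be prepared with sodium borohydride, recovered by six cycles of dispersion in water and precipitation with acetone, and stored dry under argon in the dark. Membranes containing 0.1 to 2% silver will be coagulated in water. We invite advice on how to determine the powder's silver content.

Review. Many readers will worry about tarnishing in storage, but argon and darkness answer that. My concern is that every loading depends on apportioning a mixed material to one constituent. If that is done from a bulk response, anything else that responds is misattributed. Immunologists face this with T cells engineered against a viral protein: free virus can trigger them too, so their total output can overstate recognition of infected cells.

The obvious bulk response here is the mass left after burning, with silver as the intended source and inorganic carry-over as the unintended one. All loadings would be lower than labelled, and you would overstate how much silver a membrane needs.

Specifically, borohydride is converted to sodium borate, which can drop out with the particles in each acetone cycle. It loses water on heating but stays behind, so a thermogravimetric plateau bounds the silver only from above. The coagulation bath may wash the salt out, but cannot supply silver that was never weighed in.

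Please specify nitric acid digestion of a weighed sample from each batch, followed by plasma emission spectroscopy for silver. State that powder masses will be the intended silver masses divided by this measured fraction.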